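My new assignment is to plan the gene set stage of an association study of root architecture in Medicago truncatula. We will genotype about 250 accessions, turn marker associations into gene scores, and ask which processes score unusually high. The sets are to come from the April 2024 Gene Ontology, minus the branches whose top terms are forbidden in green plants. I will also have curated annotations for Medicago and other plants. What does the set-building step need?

The scores will come from genotypes, but the ontology decides which sets get scored at all. In this release, cutting forbidden branches removes epidermal cell fate specification, a curated function of Arabidopsis root genes, because it falls under epidermis development. Any Medicago genes grouped under that term would lose their set, however strong their associations.

So my first job is to write out everything the cut would take. I need versions with and without "regulates" links, since following those also costs a rice gene its annotation to regulation of vasculature development. I will intersect both with curated annotations from all green plants, because a clean result from sparse Medicago records would tell me little.

I can't yet say how long the overlap will be. If it is short, I will read each source and choose between a fitting plant term, an exemption for sound biology, and dropping an unsupported annotation. If many valid entries appear, I will instead keep curated and plant-only terms plus their ancestors, checking for imported animal terms and absent plant ones. I will freeze the sets only after that review.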